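When a control pushes a measurement the same way as the treatment, a real effect can look like none.

Neuroscientists tagging pain-responsive cells in mice compare an irritant injection with saline. Yet handling and needle puncture excite the same brain region. If tagging begins before that response fades, both groups acquire labelled cells, and the irritant seems less distinctive.

Geneticists can lose the contrast altogether. One mouse line carries an insertion intended to leave the gene Atf4 working until an enzyme deletes it. The insertion already prevents production of the protein, so animals with and without the enzyme look alike.

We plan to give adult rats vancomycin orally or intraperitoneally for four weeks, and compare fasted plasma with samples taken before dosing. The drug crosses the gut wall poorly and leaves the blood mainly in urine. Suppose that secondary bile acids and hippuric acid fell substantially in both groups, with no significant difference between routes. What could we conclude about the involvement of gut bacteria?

This comparison depends on one treated group being free of the effect under study. If it isn't, agreement may just mean that both were affected. The injected rats stand where the saline mice and the undeleted animals stood, and their resemblance to the oral group could lead us to dismiss a real bacterial effect.

We could not rule bacteria out. Repeated intraperitoneal vancomycin lowers these metabolites in rats despite its renal clearance, probably because some enters the intestine. Delivery through bile is plausible but unproven.

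Add concurrent untreated rats and a vehicle group for each route, and measure faecal drug and community composition in both drug arms. Hippuric acid alone settles little, since it falls with several antibiotics and also depends on the host, so check kidney injury markers. A rise in taurine-conjugated primary bile acids is more selective for gut exposure, but its absence would not establish that the injected rats' bacteria had escaped.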